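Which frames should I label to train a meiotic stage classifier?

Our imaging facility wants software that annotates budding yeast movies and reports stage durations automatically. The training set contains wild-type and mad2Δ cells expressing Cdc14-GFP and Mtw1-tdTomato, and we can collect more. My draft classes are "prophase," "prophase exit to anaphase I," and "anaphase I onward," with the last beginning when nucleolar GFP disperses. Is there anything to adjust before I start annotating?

Those labels would teach the software to call anaphase too soon in mad2Δ. That mutant and mad1Δ often disperse Cdc14 ahead of the kinetochore split that opens metaphase I, whereas wild type and mad3Δ do not. A classifier could match your annotations perfectly and still overstate the mutant's speed.

Collect training movies with Rec8-GFP and Mtw1-tdTomato. Begin the anaphase class at the first frame showing a sharp, persistent fall in bulk Rec8, without waiting for the pericentromeric signal to vanish. Check this boundary against poleward movement in both genotypes before fixing a common criterion.

Next, divide your middle class. One class should run from kinetochore reclustering to splitting, and another from splitting to the Rec8 fall. Deleting MAD2 stretches the former and compresses the latter, so the software should output both durations.

In your existing movies, annotate release as an independent event. Subtract splitting time from release time to find reversed cells, which give negative values, and keep them. Why the order reverses is unresolved, and the problem is not established for other organisms or divisions.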